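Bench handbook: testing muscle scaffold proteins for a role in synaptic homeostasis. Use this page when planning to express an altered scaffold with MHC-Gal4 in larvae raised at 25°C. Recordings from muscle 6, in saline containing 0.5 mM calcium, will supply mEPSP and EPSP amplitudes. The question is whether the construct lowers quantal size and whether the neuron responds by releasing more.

1. Raise heterozygous driver and wild-type larvae with your cross. Driver-only larvae already look compensated, with minis a quarter smaller and quantal content a third higher than wild type.
2. Test the construct against the driver, or it will be credited with that offset.
3. Read quantal content (mean EPSP divided by mean mEPSP) with both amplitudes. If minis fall below the driver's, an unchanged EPSP means full compensation.
4. Accept a difference from the driver even when quantal content matches wild type, because failed compensation can produce exactly that value.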